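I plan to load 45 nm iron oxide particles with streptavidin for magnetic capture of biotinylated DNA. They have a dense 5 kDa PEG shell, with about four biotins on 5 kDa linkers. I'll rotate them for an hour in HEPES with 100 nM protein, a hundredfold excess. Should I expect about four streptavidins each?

**Best answer:** Your few binding groups reach no farther than their tightly packed neighbours, and sites that are covered bind poorly. Lipid-anchored proteins offer a parallel: once aggregated, some fail to enter detergent, probably because the lipid is enclosed. Your shell could enclose biotin, giving low loading that you would mistake for poor DNA biotinylation.

I suspect you'll get far fewer than four. On gold, equal-length PEG slows association to roughly 10²–10³ M⁻¹s⁻¹, probably by burial, and can leave most particles empty at your excess. Iron oxide needs its own check.

Use a 3 kDa background with your 5 kDa linkers, and titrate streptavidin in tenfold steps into the micromolar range. After washing, compare both coatings' initial capture rates on a biotin surface at equal particle concentrations, taking the shorter coating's plateau as full loading.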